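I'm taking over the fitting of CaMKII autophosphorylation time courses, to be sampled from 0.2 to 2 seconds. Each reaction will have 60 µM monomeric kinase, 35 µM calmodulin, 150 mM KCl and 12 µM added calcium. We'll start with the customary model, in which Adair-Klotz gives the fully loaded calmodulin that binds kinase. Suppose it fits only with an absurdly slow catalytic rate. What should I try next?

Upstream of that rate sits an algebraic step that fills four sites instantly from a meagre pool. When a model manufactures too much of an active intermediate, the fit compensates by slowing whatever comes next, so the odd parameter may be innocent.

Here the intermediate is full calmodulin. It is probably rare, since there are too few ions to go round and the two lobes load on different timescales. In this regime, equilibrium loading can put simulated autophosphorylation a hundredfold or more above the kinetic result. I could end up blaming the enzyme preparation for that. Merely letting partial forms bind won't rescue the fit, because excluding them is a severalfold error in the opposite direction.

My next move would be to replace the equilibrium step itself. I'd integrate nine lobe-occupancy states, each free or on kinase, all drawing on the same 12 µM calcium. Around each cycle, kinase must tighten calcium binding by the same factor that calcium tightens kinase binding, and dissociation time courses can apportion that between on and off rates. Then I'd refit, varying pairing affinity, and see whether catalysis with full calmodulin returns to about 1 per second.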